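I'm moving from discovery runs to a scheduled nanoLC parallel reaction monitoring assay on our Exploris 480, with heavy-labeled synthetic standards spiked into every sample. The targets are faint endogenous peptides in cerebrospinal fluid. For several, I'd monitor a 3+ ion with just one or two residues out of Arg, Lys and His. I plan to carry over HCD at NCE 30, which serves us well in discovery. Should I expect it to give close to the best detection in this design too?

For several of those targets, probably not. Your 3+ ions carry more charges than basic residues, and precursors like that have lower optimal energies as a group. Adding a column and a schedule doesn't remove the issue, and tuning each peptide's energy improves detection in targeted LC-MS. The heavy standards help with identification and quantification, but they can't restore fragment signal that the endogenous peptide never produced.

An optimum can be as low as the mid-teens, and ten units under the same peptide's next lower charge state. Don't treat either number as typical, though. One possible explanation for the shift is that a proton without a basic side chain to hold it helps break the backbone, but higher charge itself may contribute.

Here is how to get your own values.

1. Count Arg, Lys and His for every target. Put precursors whose charge exceeds the count at the front of the queue.
2. Infuse each synthetic standard. For each charge from 1+ to 4+, run NCE 4 through 42 at intervals of 2, with five scans per value in randomized order. If you begin at 20, you can miss the maximum altogether.
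3. Keep fragments of at least three residues and rank them by intensity. Choose the energy where the fifth has its greatest mean intensity. Several specific fragments can be well formed at low energy, so wanting multiple transitions is no reason to stay high.
4. Compare that intensity with the one at 30. You have a clear gain if the ratio reaches 1.5 and a one-sided Welch's test gives p below 0.05.

On infusion, expect about three in four of the ions with excess charge to pass that test, along with about one in three of the others. That makes the whole panel worth sweeping. Put each measured optimum into your scheduled list, using the same energy for the light and heavy forms of a precursor.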